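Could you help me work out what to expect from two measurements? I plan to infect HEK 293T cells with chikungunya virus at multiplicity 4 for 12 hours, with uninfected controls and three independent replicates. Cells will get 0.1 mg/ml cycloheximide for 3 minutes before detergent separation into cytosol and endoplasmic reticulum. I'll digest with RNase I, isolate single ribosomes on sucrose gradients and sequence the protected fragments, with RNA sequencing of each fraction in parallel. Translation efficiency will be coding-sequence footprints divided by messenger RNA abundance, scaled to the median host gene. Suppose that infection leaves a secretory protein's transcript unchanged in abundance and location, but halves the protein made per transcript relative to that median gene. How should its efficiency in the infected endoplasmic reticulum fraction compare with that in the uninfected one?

Footprints per transcript measure ribosome density, which is proportional to protein output multiplied by the time each ribosome spends on the message. Roughly, a 400-codon message translated at five codons per second takes 80 seconds to traverse. One initiation every 20 seconds gives four ribosomes, and one every 40 seconds gives two. With RNA abundance and location unchanged, halving initiation therefore halves the measured efficiency.

The main risk is that slow or stalled ribosomes leave footprints while making little protein. A general slowing of elongation during infection would largely cancel on scaling to the median host gene. To erase the expected drop, transit on this transcript would have to lengthen twofold relative to that median, adding roughly 80 seconds per ribosome. Competition with viral glycoproteins for translocons could cause delays, but these would be shared by many messages in the ER fraction, and failed targeting would tend to change the transcript's location. Selective stalling is possible, but nothing given points to it, and initiation is usually the limiting step.

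Cycloheximide raises a timing question, since three minutes exceeds the transit time. However, 0.1 mg/ml is about 350 micromolar and should arrest elongation well before substantial run-off. Continued initiation could add roughly one ribosome at the start codon, turning four versus two into five versus three at worst. Excluding the first 15 or so codons removes most of this compression.

Viral RNA will also consume sequencing capacity. Even if it took 80% of reads, host counts would fall fivefold together, costing precision without shifting the median-scaled ratio.

The efficiency in the infected ER fraction should therefore be about half the uninfected value, a log2 change near minus one. An unchanged value accompanied by new footprint peaks within the coding sequence would suggest selective stalling, but that is the less likely outcome.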